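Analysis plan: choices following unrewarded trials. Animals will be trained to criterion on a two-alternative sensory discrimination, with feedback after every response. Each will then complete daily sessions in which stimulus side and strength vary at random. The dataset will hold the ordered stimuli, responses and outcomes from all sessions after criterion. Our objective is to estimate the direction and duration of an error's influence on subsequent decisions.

The conventional analysis fits one history regression to all trials. However, disengaged animals persist on one side and contribute disproportionately many errors, which can turn real switching into apparent repetition. Our primary analysis will therefore condition on engagement.

For each animal, we will fit hidden Markov models with state-specific logistic stimulus and bias weights (GLM-HMMs), selecting among one to four states by held-out likelihood. States with steep psychometric curves and few easy errors will be labelled engaged. Assignment will require a posterior of 0.8, with other thresholds checked.

Choice will be regressed on session bias, stimulus, and signed rewarded and unrewarded choices at seven lags taken from the unsplit sequence. Engaged, disengaged and pooled weights will be reported with error counts and intervals across animals.

Two contamination checks will precede and follow splitting: positive error weights that barely decay, and repetition that increases with consecutive errors.

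Because reversal is documented in only one task, states will never be tuned towards switching. Simulated animals with state changes but no history effects will undergo the entire procedure to provide a null distribution.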